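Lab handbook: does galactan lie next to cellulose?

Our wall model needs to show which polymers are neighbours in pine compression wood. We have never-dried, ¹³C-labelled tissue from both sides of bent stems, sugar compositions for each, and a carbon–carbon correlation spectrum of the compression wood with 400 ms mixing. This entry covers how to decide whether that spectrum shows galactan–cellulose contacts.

1. Assign galactan in this tissue before marking contacts. It is relatively immobile and disordered even when never dried, so its broad lines overlap cellulose. An apparent contact could lie entirely within one polymer, and mobility selection or INADEQUATE will not settle the assignment.
2. Collect matching cross-polarisation proton-driven spin diffusion spectra of compression and opposite wood with 30 ms mixing. This short period shows mainly carbons sharing a residue.
3. Extract slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose, because C4 is the most distinctive carbon.
4. Subtract k times each opposite slice from its compression counterpart to reduce the shared background. Start by matching cellulose at 89 ppm, and discard peaks whose positions depend on k.
5. Require full galactose patterns and enrichment in the sugar data, since other polymers also differ between tissues. Take only shifts from the subtraction, as it is not quantitative.
6. Return to the 400 ms spectrum and seek additional cross peaks joining those shifts to distinct cellulose signals. Record overlapping pairs as undecided, especially near 105 and 62 ppm, where both polymers contribute.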